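Someone screening cell lines for viral entry would assume that the standard control envelope gets into everything. Some lines resist it while admitting others, probably because its particular route is blocked, and dividing by it inflates their scores.

Yeast repair assays can go similarly wrong. A control plasmid bearing telomere repeats can yield few or no colonies in a helicase mutant, probably because it is poorly established or maintained, making calculated repair too high or undefined. In both cases the control's behaviour is credited to the test.

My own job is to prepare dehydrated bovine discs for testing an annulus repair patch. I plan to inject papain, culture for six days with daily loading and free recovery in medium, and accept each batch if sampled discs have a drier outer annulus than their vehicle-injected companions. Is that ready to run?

My acceptance rule trusts the companions as those assays trust the envelope and plasmid. Here, though, the reference can rise: control outer annulus may take up water while papain tissue stays near native hydration. I could end up testing patches on "dehydrated" tissue with normal water content. Reports vary between labs, so I need a pilot first.

Unlike the plasmid, my control shouldn't be replaced, because it accounts for injection and culture. I'll add randomized day 0 discs from the same animals, sampled at dissection with standardized washing. From every group I'll weigh about 50 mg of outer annulus immediately and lyophilize it to constant mass. A batch will count as dehydrated only if its water content is below day 0.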